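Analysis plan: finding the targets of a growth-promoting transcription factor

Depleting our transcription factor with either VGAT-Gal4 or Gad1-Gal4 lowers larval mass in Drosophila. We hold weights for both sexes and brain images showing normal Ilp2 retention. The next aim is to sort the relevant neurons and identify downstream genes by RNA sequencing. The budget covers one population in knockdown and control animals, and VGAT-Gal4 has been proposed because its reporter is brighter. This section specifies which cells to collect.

Postpone sorting until the insulin-producing cells (IPCs) have been tested as a source of the mass defect. The widely used VGAT-Gal4 includes these growth regulators, unlike Gad1-Gal4, and the drivers mark different, only partly GABA-positive larval populations. Their phenotypes may therefore have separate origins. With just fourteen IPCs per brain, the relevant expression changes could vanish in a broad sorted pool. Normal Ilp2 retention is insufficient reassurance, as IPCs apparently can affect size by other routes.

We will first stain both reporter patterns for Ilp2 and GABA and weigh Ilp2-Gal4 knockdowns. We will then repeat the VGAT-Gal4 experiment with and without Ilp2-LexA and LexAop-Gal80, using sex-matched controls for each background. Because an IPC origin is still a hypothesis, rescue will be interpreted only after confirming that the factor is restored in those cells.

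Complete rescue will direct sequencing to IPCs. Absent rescue will direct it to the remaining VGAT-Gal4 cells. Partial rescue will suggest multiple sites, of which we will sequence one without pooling. Samples will be named for their driver, since excluding IPCs does not establish GABAergic identity.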